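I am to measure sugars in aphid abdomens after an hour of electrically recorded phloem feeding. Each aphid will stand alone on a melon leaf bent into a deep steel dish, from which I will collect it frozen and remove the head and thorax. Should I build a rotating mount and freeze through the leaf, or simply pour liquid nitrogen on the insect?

A stream would be striking something with only a light foothold, and flowing liquid readily carries such things away. That spoils a measurement when the object is lost or its position is the answer.

Position is the answer when people trace stylets to a leaf cell. Direct pouring tends to wrench them out, so those workers hang the aphid underneath and pour on the opposite face, still retaining stylets only once in two or three tries.

My aphids may well be knocked loose too. But they will land in the dish, in nitrogen, and the recording will already show how long they fed. An abdomen contains the same sugars wherever the mouthparts end up. A rotating mount would add nothing, so I will pour directly on the insect and collect it from the dish.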